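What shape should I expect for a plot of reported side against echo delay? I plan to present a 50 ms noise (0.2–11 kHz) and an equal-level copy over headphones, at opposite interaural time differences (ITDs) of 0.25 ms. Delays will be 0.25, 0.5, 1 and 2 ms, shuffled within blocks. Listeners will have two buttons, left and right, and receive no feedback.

People will object that two buttons can't capture two images, but split images become common only beyond about 4 ms, well above your range.

More important is that you're sweeping an interference pattern along the frequency axis. Any fixed window will see peaks and troughs pass through it, and so suggest reversals that an observer using the whole range may never experience.

Take the customary 500–750 Hz window. Its level difference favors the lag at 0.25 and 0.5 ms, mainly the lead at 1 ms, and the lag again at 2 ms. With long-term phase offering no preference, you'd predict a zigzag, and might dismiss listeners who failed to produce it as inattentive.

What happens with these sounds is a single switch: lag at 0.25 ms, then mostly lead from 0.5 ms onward. When delay equals ITD, the lag-side ear is never the weaker, so all the level differences pull together. At longer delays they alternate and appear largely to cancel. The overlap then favors the lead, probably because listeners give priority to ITDs on the rising slopes of each band's envelope, which long-term phase conceals.

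For each delay D, with T = 0.25 ms, plot the lead-side gain 2|cos(πf(D+T))| and the lag-side gain 2|cos(πf(D−T))| for f from 0.2 to 11 kHz. Predict the lag where the curves never cross and the lead where they keep trading places. If you want to locate the reversal itself, pilot extra delays between 0.25 and 0.5 ms.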